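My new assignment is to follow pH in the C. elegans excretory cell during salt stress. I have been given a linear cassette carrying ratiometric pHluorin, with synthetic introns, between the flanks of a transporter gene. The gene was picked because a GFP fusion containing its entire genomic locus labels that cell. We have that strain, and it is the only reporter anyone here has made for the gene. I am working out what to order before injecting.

The only pattern I can trust came from the entire locus, and the cassette has dropped the transporter's introns. They might hold elements needed in the excretory cell. I know that glb-12 behaves this way, since its flanks give somatic gonad expression only with its native introns, and synthetic introns are no replacement. For that gene, co-injecting the introns as separate pieces avoids recloning.

I'll order primers to cover all the transporter's introns in short products, letting close neighbors share one. After amplifying from genomic DNA and purifying, I'll combine each at 2–6 ng/µL with the sensor at 50 ng/µL and myo-2p::mCherry at 2.5 ng/µL, reducing carrier accordingly.

Support for this approach comes from just one gene, so I need to test it for ours. I'll also inject without fragments and inspect the excretory cell in at least ten animals from several lines per mix, using the genomic fusion as my reference. If the flanks suffice, I can drop the fragments. Either way, I'll measure pH only where that cell clearly expresses the sensor.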